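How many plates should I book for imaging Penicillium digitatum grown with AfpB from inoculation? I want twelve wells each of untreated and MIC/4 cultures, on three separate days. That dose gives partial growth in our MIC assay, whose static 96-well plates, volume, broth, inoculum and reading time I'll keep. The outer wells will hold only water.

Edge evaporation is the common concern, but your water border deals with it.

A schedule built on a fraction of an MIC can collapse if that dose is moved into different culture conditions, where its potency may change. In shaken flasks, for unexplained reasons, AfpB given at inoculation can stop growth at about MIC/60, leaving no samples at all.

That surprise requires a change of format, and you are making none. You already know what MIC/4 does in exactly these wells.

Keep the dose and book three plates, one per day. Your 24 cultures fit easily into the 60 inner wells. Intersperse treated and untreated wells, and count each day as one independent replicate.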